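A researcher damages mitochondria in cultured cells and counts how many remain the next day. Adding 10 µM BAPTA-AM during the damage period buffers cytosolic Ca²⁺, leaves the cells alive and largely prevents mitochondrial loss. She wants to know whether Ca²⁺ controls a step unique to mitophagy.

She should find a dose that preserves general autophagic flux, then reassess clearance at that dose.

**1. Why are survival and buffering insufficient controls?**

Neither tests the degradation pathway that mitophagy shares with other autophagy. BAPTA-AM can suppress that pathway at 10 µM, so mitochondria may persist even if no mitophagy-specific step needs Ca²⁺.

**2. How should she select the concentration?**

She should load cells identically with vehicle or 2.5, 5 or 10 µM chelator, with and without mitochondrial damage. Paired wells receive solvent or 200 nM bafilomycin A1 for about 2 h. On a loading-corrected blot, flux = LC3-II with bafilomycin − LC3-II without it. She keeps only doses whose flux is near vehicle. Although 5 µM is a reasonable candidate, its support comes from Parkin-expressing RPE1 cells alone.

**3. What can she then conclude?**

Reduced clearance with preserved flux supports a selective role, even if the effect is modest, though off-target effects remain possible. If clearance falls only when flux also falls, chelation cannot answer her question.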